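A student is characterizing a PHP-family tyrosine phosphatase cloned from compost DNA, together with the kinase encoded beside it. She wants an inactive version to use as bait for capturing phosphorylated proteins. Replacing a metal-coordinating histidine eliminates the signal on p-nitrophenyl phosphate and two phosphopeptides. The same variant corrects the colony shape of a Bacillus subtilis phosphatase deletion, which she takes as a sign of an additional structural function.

**1. Has she shown that the bait is inactive?**

She has shown this only for artificial substrates. Losing a metal ligand can erase those signals while leaving enough activity to dephosphorylate the partner kinase as completely as wild type, given time. Her bait might therefore remove the phosphates it should capture. The frequency of this mismatch has not been established, so she must test it.

**2. How should she select a bait?**

She should also replace the motif III catalytic arginine with alanine, then expose autophosphorylated kinase to each variant. A reasonable start is two hours at 37°C and pH 8 with 1 mM manganese chloride, using wild-type, EDTA, and no-enzyme controls. From immunoblots she calculates:

Fraction remaining = (phosphotyrosine/kinase with enzyme) ÷ (phosphotyrosine/kinase without enzyme).

A suitable candidate stays near one while wild type falls well below it.

**3. What does the corrected colony shape mean?**

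It shows that the histidine is dispensable for that phenotype. A structural function becomes credible only if a variant inactive on the host's kinase also corrects the shape, with that kinase remaining hyperphosphorylated in cells.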